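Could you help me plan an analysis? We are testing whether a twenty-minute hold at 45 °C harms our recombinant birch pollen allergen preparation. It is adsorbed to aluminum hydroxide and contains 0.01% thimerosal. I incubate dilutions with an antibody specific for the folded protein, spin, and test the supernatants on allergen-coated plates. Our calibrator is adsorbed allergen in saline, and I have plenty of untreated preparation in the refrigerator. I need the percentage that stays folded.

Your preparation carries thimerosal that your calibrator lacks. It will remain in the supernatant and may reduce the top signal and alter the slope, apparently through effects on the plate coating or antibody. That could make unfolded material look intact. Your untreated preparation is the better reference.

1. Compare freely fitted curves of the untreated preparation and calibrator, and run allergen-free placebo dilutions. The effect is not established for your protein or aluminum hydroxide. Keep the calibrator only if the curves coincide.
2. Otherwise, assay warmed and untreated preparation side by side with identical dilutions, so corresponding wells receive equal thimerosal.
3. Fit the untreated series to absorbance = bottom + (top − bottom)/(1 + (x/EC50)^slope), using nominal allergen concentration for x.
4. Lock those plateaus and slope for the warmed series and check that it fits. Report 100 × untreated EC50/warmed EC50.
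5. Accept results if known dilutions recover at 80–120% and relative standard deviations stay within 20%.

This comparison conceals damage thimerosal causes before warming, so also run a preservative-free pair.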